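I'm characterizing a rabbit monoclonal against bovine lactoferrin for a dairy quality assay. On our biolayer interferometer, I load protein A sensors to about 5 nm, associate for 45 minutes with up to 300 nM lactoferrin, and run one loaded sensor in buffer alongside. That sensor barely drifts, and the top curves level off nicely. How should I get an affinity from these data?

Most people would subtract the buffer sensor and fit the plateaus. However, some antibodies leave protein A faster once antigen binds, which even a steady reference cannot reveal. Your plateaus could be binding offset by shedding.

First, record equally loaded sensors for up to two hours in 300 nM lactoferrin, unrelated protein and buffer. Also test lactoferrin against an unrelated antibody. If only the matching pair's raw trace falls faster than the reference, remeasure with covalently coupled antibody. Otherwise, trust those plateaus once covalent coupling gives matching shapes and constants.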